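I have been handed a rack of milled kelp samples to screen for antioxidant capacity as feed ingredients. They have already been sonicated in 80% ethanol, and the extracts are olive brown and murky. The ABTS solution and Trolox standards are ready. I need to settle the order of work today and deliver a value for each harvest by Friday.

The natural first move is to spin or filter the extracts, but either could discard antioxidants still held on particles. I will instead resuspend each extract, react it cloudy with ABTS, and filter through 0.22 μm nylon just before reading. Standards and blanks will get identical handling and timing. I cannot assume kelp behaves like juice, so I will try both orders on a few split extracts. I will also compare filtered and unfiltered reacted standards, because dye caught on the membrane would look like antioxidant activity.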